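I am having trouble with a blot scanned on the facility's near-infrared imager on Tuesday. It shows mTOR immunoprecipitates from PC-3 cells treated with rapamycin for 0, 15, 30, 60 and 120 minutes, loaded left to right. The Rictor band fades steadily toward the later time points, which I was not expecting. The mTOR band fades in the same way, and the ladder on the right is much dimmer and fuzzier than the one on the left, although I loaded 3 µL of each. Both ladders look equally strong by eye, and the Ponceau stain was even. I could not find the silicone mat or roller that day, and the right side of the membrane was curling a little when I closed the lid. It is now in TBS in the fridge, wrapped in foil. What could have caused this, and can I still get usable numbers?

The curled side almost certainly lifted out of the focal plane, which explains why the ladder also scanned dim and fuzzy. A rescan should give usable numbers, as the dyes keep well in the cold and dark.

1. Clean the glass and lay the membrane protein side down in a little TBS.
2. Roll out bubbles with a clean pipette and cover with the mat or a low-fluorescence glass plate.
3. Scan at the membrane focus setting, avoiding saturation, and check that the ladders match.
4. If they don't, rotate it 180 degrees. Dimness that stays on the same side of the scanner needs the facility's attention.

Discard Tuesday's numbers and calculate Rictor over mTOR per lane, relative to time zero. If that ratio falls on a good scan, check it in replicates, since even short rapamycin treatment may reduce Rictor recovery. If the membrane won't flatten, dry it between weighted filter papers in the dark and rescan.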